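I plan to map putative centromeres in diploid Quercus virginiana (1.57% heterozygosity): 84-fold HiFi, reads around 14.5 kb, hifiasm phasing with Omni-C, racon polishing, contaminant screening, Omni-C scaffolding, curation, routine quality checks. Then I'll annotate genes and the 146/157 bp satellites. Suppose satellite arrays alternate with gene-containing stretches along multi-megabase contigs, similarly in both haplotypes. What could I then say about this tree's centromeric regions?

The telling detail is that the alternation lies within multi-megabase contigs. Satellite arrays often break assemblies, and Omni-C scaffolding can put the resulting pieces in the wrong order, so a patchwork stitched together across gaps would deserve suspicion. Within a contig, however, the connections come from overlapping reads.

Could hifiasm itself have created the pattern? It would have to join satellite to unrelated gene-containing sequence repeatedly. You have roughly 42-fold coverage per haplotype in accurate 14.5 kb reads, so each boundary should be crossed by dozens of reads anchored in the non-satellite flank. Those reads won't span a long array, but variants among repeat copies usually provide a path through it, and unresolved arrays tend to end contigs. At 1.57% heterozygosity, the haplotypes also differ about once every 64 bases on average, so they should be assembled largely from separate reads. Similar false joins recurring in both, along multiple contigs, are very unlikely. The exact copy number within a long, homogeneous array is less certain, but an error there would change its length without inserting genes into it.

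You could therefore say that this tree's putative centromeric regions have an interspersed organisation, with blocks of 146/157 bp satellite separated by gene-containing sequence over megabase distances, and that the arrangement is broadly shared between its two haplotypes. For each chromosome, report the span of the region, the number and approximate sizes of the arrays, the proportions of the two satellites, and the genes in the intervening stretches, with a haplotype alignment showing which blocks correspond.

Your word "putative" is the right one, since satellites mark candidate regions and CENH3 mapping would identify which parts carry the kinetochore. The patchwork itself can be described as a real feature of this tree's genome.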